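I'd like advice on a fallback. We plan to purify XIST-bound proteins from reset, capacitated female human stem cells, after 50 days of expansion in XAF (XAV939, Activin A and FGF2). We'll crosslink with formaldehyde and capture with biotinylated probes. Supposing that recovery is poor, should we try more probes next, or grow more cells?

Both options assume that your target survives the wait. You induce it early and collect it much later, and keeping part of the earlier treatment needn't stop it fading. A vanished target then looks just like an inefficient method.

XIST can be gone after 50 days in XAF, despite the continuing Wnt inhibition. Extra probes would have nothing to catch, and further growth would waste weeks. So first compare input XIST by qPCR with RNA saved at the end of capacitation.

If it has fallen, restart from cells banked at that point and expand them briefly in E8, where XIST persists. The evidence is narrow and the reason unknown, but I'd use E8 from the outset, because it won't repair eroded cells. Before crosslinking, look for XIST clouds overlapping H3K27me3 domains. Cultures retaining both are suitable even with biallelic XACT, which a newly inactive X can still show.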